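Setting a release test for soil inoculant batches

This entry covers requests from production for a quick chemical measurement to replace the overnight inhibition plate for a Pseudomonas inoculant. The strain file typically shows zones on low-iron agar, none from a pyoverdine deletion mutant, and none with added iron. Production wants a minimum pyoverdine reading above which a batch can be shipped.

1. Treat the inhibitor as unknown. Deletion and iron both disable a pathway on which another antimicrobial may depend, so a pyoverdine threshold could pass inactive batches.

2. Test pure pyoverdine first, because this directly checks the proposed marker. Capture it from filtrate on C18, wash with water, elute with 70% acetonitrile, dry, and verify by HPLC. Assay doses spanning batch levels on the usual plate, with solvent and iron-saturated controls.

3. Measure pigment and activity across low-iron media and inactive mutants, using one assay agar to hold sensitivity steady. A pigment-rich, inactive sample is exactly what the release test would miss.

4. Fractionate both phases of ethyl acetate extracts of cells and broth, alongside the mutant. Hold the reversed-phase gradient at 100% acetonitrile and assay everything, since activity may elute last.

5. Delete other candidate pathways, because partial loss suggests several compounds need monitoring.

6. Set a threshold only if pyoverdine reproduces the zone at batch levels and activity purifies with it. Otherwise keep the plate test. How often this marker misleads is unknown, so validate each strain.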